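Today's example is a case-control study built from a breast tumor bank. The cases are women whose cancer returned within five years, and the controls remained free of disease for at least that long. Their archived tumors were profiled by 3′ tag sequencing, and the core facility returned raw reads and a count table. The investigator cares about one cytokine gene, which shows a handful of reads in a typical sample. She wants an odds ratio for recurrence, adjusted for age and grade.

Think about where that handful comes from. Software decided which reads belonged to the gene, using an annotation that says where the gene ends. Move that boundary, or treat ambiguous reads differently, and a woman with two reads may now have six. An abundant gene would hardly register four extra reads, but here they could carry her from the bottom half of the study to the top. A regression on one table conceals this dependence. Changing the pseudocount cannot cure it, since everyone keeps her rank.

How large can the disagreement be? For a scarce transcript in conventional RNA sequencing, two respectable quantifications may correlate at only about 0.4, with something like a third of patients crossing the median. The evidence is thin, and those figures may not carry over to tag sequencing, so she needs to measure it herself.

She should have the reads quantified again with a separate pipeline suited to tag data, and declare one version primary before comparing cases with controls. She then pairs the values by library and keeps the women present in both versions. After normalizing and logging each version once, she calculates Spearman's correlation, Pearson's correlation and the proportion who stay on the same side of the median. Coin tossing would give about 50 percent.

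Next she subtracts each version's mean and divides by its standard deviation, within those same women. With cohort survival times, she would now fit identical Cox models. Her design calls for two identical logistic models, each containing continuous standardized expression, age and grade. She publishes both odds ratios per standard deviation, both intervals, the agreement figures and the pipeline versions.

Similar estimates are robust to the processing she tested. If the conclusions diverge, the primary estimate stands, labeled as sensitive to processing. She cannot pick whichever is significant, and significance in just one does not prove that the two differ. Finally, remember that she has analyzed the same women twice. Replication needs new patients.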